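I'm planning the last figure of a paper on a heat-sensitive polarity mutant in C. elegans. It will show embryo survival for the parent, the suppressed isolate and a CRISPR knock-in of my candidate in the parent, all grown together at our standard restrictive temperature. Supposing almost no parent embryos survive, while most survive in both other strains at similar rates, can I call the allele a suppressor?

Yes, that comparison is sufficient. Extra testing matters when a knock-in rescues weakly or not at all, because a real suppressor can look that way at the standard temperature. You would then try slightly milder conditions beside the parent, and undo the mutation in the isolate before rejecting it.

In the case you describe, the knock-in matches the isolate under fully restrictive conditions, with the parent dying next to them. No rescue is being overlooked. Skip the milder assay, call the allele a suppressor and make the figure as planned.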